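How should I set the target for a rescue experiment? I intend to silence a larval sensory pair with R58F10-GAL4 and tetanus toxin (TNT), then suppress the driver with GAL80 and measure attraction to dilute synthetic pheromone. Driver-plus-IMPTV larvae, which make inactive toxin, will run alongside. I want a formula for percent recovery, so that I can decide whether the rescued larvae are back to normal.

Use 100 × (R − T)/(B − T), where R is the rescue mean, T the TNT mean, and B the mean of background-matched larvae carrying UAS-TNT and the empty landing site, tested alongside. With this driver and dilute cue, IMPTV larvae score between T and B. That could reflect protein toxicity or, just as plausibly, the driver, insertion or background. Putting their mean in place of B shrinks the denominator, so partial recovery can look complete. Keep IMPTV as the cleavage control, but claim normal attraction only if R matches B within a narrow interval.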